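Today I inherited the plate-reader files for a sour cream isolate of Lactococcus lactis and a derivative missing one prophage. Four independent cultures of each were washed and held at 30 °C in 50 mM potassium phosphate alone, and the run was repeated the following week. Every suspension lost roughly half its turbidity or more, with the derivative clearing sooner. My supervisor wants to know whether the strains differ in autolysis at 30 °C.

My first thought is whether this assay gave a difference room to appear. Such comparisons can fail when Triton X-100 overrides a membrane-dependent effect, or when cells in plain buffer at 30 °C hardly lyse. Facing either, I would run both 30 and 37 °C with and without detergent, relying particularly on the warm, detergent-free wells.

Here the buffer held only phosphate, and both strains lysed extensively at the temperature I was asked about. Neither problem applies, so the existing runs can answer the question.

I will subtract the blanks and convert each reading to percentage lysis with 100 × (1 − ODt/OD0), where OD0 is that well's starting value. Then I will plot the strains together, counting each culture as one replicate. If the derivative's lead exceeds the spread among cultures in both weeks, I will report that it autolyses faster in buffer at 30 °C.

I will describe this as a difference between strains, since attributing it to the prophage would require restoring that element.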